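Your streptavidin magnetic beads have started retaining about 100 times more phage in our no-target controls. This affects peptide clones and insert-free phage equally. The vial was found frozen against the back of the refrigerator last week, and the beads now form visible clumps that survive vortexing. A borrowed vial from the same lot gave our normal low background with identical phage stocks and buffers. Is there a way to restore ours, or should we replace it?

Replace it. Freezing can irreversibly aggregate the beads and damage their coating, and clumps trap phage and wash poorly. The borrowed vial shows that your phage, buffers and the lot are fine. Sonication may disperse some clumps, but it won't reliably restore low background, so I wouldn't risk a selection on it.

Use the borrowed beads meanwhile if you can. Store the new vial upright at 2 to 8 °C, away from the back wall, and check that spot with a min/max thermometer. Run your insert-free, no-target control before its first selection.

If any rounds used the damaged beads, repeat them from the last unaffected phage pool, since that much background could have swamped real binders.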